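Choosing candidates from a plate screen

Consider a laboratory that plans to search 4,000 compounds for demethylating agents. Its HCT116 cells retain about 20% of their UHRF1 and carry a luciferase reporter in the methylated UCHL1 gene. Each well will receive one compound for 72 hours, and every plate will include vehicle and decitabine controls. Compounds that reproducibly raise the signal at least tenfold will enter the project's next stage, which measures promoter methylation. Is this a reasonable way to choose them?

It is, and the screen can run as designed. Reporter activation becomes a poor guide to demethylation in HCT116 cells that make only a little, truncated DNMT1. In that background, an inhibitor of EZH2, EED or class I HDACs is enough to switch on a methylated SFRP1 reporter while the promoter keeps its methylation.

The cells in this example are short of UHRF1 instead. Their native methylated genes respond only marginally to moderately to such drugs, and their UCHL1 reporter offers a more selective way to look for demethylating agents. Histone-directed drugs do activate it when paired with a DNMT1 or UHRF1 inhibitor, but here each well holds a single compound.

The analysis is therefore the ordinary one. Subtract the instrument background from all readings, and divide each compound's signal by the mean vehicle signal on the same plate. Use the decitabine wells to confirm that the plate worked. Then rank the compounds that reproducibly reach tenfold, and pass them to the next stage as planned.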